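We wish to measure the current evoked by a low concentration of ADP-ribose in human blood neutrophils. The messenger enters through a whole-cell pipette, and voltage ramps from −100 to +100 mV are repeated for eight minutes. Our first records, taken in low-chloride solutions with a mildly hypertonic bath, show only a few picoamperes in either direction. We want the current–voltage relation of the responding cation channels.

Begin with what the amplifier adds together:

Measured current = cation current of interest + anion current + proton current + leak.

Subtracting the first ramp removes only terms that stay constant. The anion term does not, because the dialysis that delivers ADP-ribose also opens LRRC8A-dependent channels over minutes, even in a shrinking cell.

Open channels would matter little if they had nothing to carry. At strongly positive voltages, however, their current scales roughly with external anion concentration times permeability, and gluconate has about one-sixth of chloride's permeability. Tens of picoamperes in chloride can therefore leave several in gluconate, rivaling our signal. The procedure follows from this.

1. The channels must be kept shut or blocked. Amphotericin perforated patch keeps them essentially shut, but cannot deliver ADP-ribose and may allow spontaneous NADPH oxidase activation. We therefore need **100 µM NPPB in the bath throughout**. DCPIB at 10–20 µM is an alternative, whereas tamoxifen acts slowly and later causes leaks.
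2. A blocker may alter the first term too, so test it on that current, ideally in perforated patch if an external stimulus can evoke it.
3. Minimize whatever escapes block by replacing most chloride with gluconate on both sides. Low ionic strength increases activation, so hold the pipette near 150 mM, using I = ½Σcz² for concentrations c and charges z. Never exchange its salt for sugar.
4. Suppress the proton term with 100 µM free Zn²⁺, checking that the response tolerates it. Raise total zinc and calcium to cover binding by gluconate.
5. Since the need for blocker in gluconate rests on qualitative evidence, measure the remainder. Watch pilot cells for all eight minutes for growing outward rectification with instant activation and no tails. Sag above about +90 mV is suggestive, but need not appear. Then restore bath chloride at constant free divalents, correcting junction potentials. Chloride permeates better, so increased outward current reveals incomplete block.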